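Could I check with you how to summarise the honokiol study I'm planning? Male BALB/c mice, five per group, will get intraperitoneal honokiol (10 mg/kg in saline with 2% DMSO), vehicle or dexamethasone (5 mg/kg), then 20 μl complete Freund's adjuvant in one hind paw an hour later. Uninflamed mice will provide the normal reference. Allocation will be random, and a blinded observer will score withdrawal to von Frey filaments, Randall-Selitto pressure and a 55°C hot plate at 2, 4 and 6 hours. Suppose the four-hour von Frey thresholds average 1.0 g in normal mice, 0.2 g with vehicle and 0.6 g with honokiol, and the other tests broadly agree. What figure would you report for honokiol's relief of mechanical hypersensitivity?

Let's put three numbers on the board: normal at 1.0 g, vehicle at 0.2 g and honokiol at 0.6 g. Inflammation lowers the threshold by 0.8 g, and honokiol preserves 0.4 g of that. We could call this a threefold threshold, but that wouldn't tell us how much hypersensitivity remains.

Before calling it relief, we should ask whether the mice are simply less able to withdraw. Honokiol enhances GABA-A signalling and can sedate or relax muscle, and agreement among our tests doesn't exclude that, since all three require movement. But we would need enough impairment to triple a reflex threshold five hours after a single 10 mg/kg dose. That is a modest dose of a rapidly cleared compound, and marked motor effects generally need considerably more. A rotarod or grip test would document the point, but we wouldn't expect it to change our reading.

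We should also consider the scale, because von Frey filaments are spaced roughly logarithmically. Using the logarithms of these means would give about 68%, so we should say that our percentage is calculated in grams and show the thresholds beside it.

We would report (0.6 − 0.2)/(1.0 − 0.2), or about a 50% reduction in mechanical hypersensitivity at four hours, with a confidence interval from the individual animals. Because we dosed before the adjuvant, we should describe it as attenuation by pretreatment, since reversal of established hypersensitivity wasn't tested.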